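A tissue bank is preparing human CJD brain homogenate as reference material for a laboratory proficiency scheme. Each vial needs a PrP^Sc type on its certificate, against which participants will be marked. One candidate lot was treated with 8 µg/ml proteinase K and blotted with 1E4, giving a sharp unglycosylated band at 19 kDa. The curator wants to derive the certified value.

Band intensity reflects both a fragment's abundance and how well the antibody detects it. A short, fragile fragment favored by 1E4 could therefore dominate until additional enzyme destroys it. That mechanism is unproven and observations are few, but at 5–10 µg/ml both type 1 and protease-sensitive abnormal PrP can give 19 kDa.

Since several sources yield one band, this blot certifies nothing. Distinguish them by survival: digest at 0–100 µg/ml beside type 1, type 2 and non-CJD controls. Certify from the band persisting above 25 µg/ml, where controls read correctly, and confirm with 3F4.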